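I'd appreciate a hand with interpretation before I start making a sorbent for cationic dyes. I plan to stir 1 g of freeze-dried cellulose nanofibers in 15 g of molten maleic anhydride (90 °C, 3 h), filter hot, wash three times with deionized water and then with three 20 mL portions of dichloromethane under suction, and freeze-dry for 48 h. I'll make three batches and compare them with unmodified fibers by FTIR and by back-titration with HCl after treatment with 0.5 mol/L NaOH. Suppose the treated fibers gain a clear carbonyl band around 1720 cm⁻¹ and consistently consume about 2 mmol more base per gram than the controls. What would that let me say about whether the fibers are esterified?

Your conditions should allow cellulose hydroxyls to open the anhydride, giving a maleate half-ester with a free carboxyl group. The conjugated ester and acid carbonyls overlap near 1720 cm⁻¹, so the band fits, but leftover reagent is worth considering because maleic acid absorbs nearby and also consumes base.

To explain the whole 2 mmol/g, you would need about 1 mmol/g of free anhydride or acid, roughly 10 to 12% of the sample's mass. The hot filter cake will initially hold plenty, but water hydrolyses the anhydride to very soluble maleic acid, dichloromethane dissolves the anhydride itself, and cellulose binds neither strongly. With the cake properly dispersed in the water washes, traces may survive, but a tenth of the product is unlikely. Substantial intact anhydride would also show itself near 1780 and 1850 cm⁻¹, and a last water wash that is barely acidic would be an easy reassurance.

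The other consideration is what the titration counts. Sodium hydroxide at 0.5 mol/L can saponify the ester as well as neutralize the free acid, so each attached maleate may consume two equivalents. That changes the loading you calculate by up to twofold, but leaves the evidence for attachment intact. Your unmodified controls account for base taken up by the cellulose itself.

Those results would let you reasonably conclude that the fibers are esterified and carry maleate half-ester groups. Report the 2 mmol/g as additional base consumption, corresponding to about 1 mmol/g of attached maleate if saponification is complete, or a degree of substitution of roughly 0.2. If you need the number of free carboxyl sites available for dye binding, measure that separately by a mild conductometric titration.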